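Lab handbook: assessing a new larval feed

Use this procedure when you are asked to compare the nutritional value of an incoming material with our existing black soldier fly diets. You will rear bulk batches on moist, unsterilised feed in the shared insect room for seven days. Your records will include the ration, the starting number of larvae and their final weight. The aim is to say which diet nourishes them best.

An experienced rearer will notice the words "bulk", "moist" and "unsterilised". Feed kept this way can heat itself, on a schedule that depends on the diet. Neighbouring boxes can have cores over 20 °C apart in mid-run and similar ones at the finish, so final weights may reflect more than nutrition.

1. Prepare three boxes per diet at working scale, including a chicken feed control. Replicates reveal ordinary scatter. Scale needs checking because the pattern is known at around 10,000 larvae per box and 27 °C, and may not carry over to other arrangements.

2. Log core, edge and room temperatures daily, beginning on day zero. The wall display and a last-day reading can both miss an early peak. If you only have the latter, write that previous temperatures are unknown.

3. Weigh a sample each day and write down where the larvae collect. Their surroundings may be cooler than the core.

4. Put weight and temperature on one chart. If temperature varies no more between diets than between replicates, make the usual growth comparison. Otherwise, describe performance as coming from both the feed and the conditions it sets up, because the two changed together.

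5. Do not enter "heat damage" as the cause on the strength of this chart. Even for spent grain, that link is uncertain. Fibre could block heat loss and resist digestion, producing a hot box and small larvae without one causing the other.

6. If the cause matters, start by running each diet with and without cooling. Match ration, moisture and density, check that cooled curves coincide, and count survivors, since deaths can distort mean weights. Within a diet, improvement exceeding box scatter implicates overheating, whereas growth that stays poor is not explained by heat alone. Treat this as an unproven test, because cooling can disturb pH and microbial activity as well.

7. File the curves with the weights, and issue no nutritional ranking for diets whose curves separate.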